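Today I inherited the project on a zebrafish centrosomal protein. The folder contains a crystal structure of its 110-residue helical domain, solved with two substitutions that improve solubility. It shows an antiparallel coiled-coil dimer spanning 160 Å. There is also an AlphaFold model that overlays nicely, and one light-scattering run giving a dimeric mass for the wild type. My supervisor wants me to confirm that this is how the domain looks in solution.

I should get length and thickness from size-exclusion-coupled small-angle X-ray scattering before confirming anything. Competing helix packings are close in energy, so the crystal and AlphaFold could share one mistake. Mass would not expose it, since two hairpins still make a dimer.

First I'll measure masses for wild type and mutant over a tenfold concentration range, as substitutions can change assembly. Then I'll collect scattering where one species dominates.

Two numbers matter most. The maximum dimension of the distance distribution, P(r), should approach 165 Å for straight chains, at 1.5 Å per residue. The cross-sectional radius comes from fitting ln[qI(q)] = constant − q²Rc²/2 over the linear region with qRc below 1.3. As rough guides, 8–9 Å means two helices and 10–14 Å means four.

If I find a thick particle near 80 Å long, I'll build a folded-back dimer and compare both complete models against the whole curve, using χ² and residuals. How often such agreement misleads is unknown, so I must check my own protein. Meanwhile, my draft will call the solution architecture untested.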